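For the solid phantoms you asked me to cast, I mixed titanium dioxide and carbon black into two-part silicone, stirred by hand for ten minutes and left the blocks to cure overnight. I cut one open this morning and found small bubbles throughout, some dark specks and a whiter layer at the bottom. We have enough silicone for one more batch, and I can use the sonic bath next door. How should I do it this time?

Disperse the pigments before combining the two parts, then vacuum degas and cure quickly. Sonicate them in the thinner component for about 30 minutes, stirring occasionally, until a smear on glass shows no specks. Let it cool, add the other part and mix for three minutes, scraping the sides.

The bath won't clear the bubbles, so borrow a vacuum desiccator. Use a cup four times the mixture's volume and pump until the foam collapses, then two minutes more. Without vacuum, pour in a thin stream from a height.

Cure straight away at about 60 °C, if the silicone and moulds allow, so the titanium dioxide has less time to sink.

Try 20 g first and cut it open before committing the rest.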